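To place an organism in a food chain, ecologists compare nitrogen isotopes in two amino acids. Glutamic acid grows heavier at each step, while phenylalanine supplies a fixed baseline. In plants that feed on fungi, phenylalanine grows heavier too, probably through the plant's own metabolism. Subtraction removes the signal, and the plants seem self-feeding.

Whether we subtract or divide, a baseline that travels with the signal hides it.

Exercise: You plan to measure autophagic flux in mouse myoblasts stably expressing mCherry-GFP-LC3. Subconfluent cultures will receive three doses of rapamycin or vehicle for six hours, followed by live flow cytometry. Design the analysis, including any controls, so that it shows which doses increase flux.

Solution: GFP, quenched on reaching lysosomes, is our glutamic acid. The tempting baseline is mCherry, but lysosomes degrade it, and red can fall almost in step with green. GFP/mCherry would then make effective doses look useless. Evidence from other cells is inconsistent, so check myoblasts by following each colour during starvation.

Keep two scores. Treat myoblasts expressing mCherry-GFP without LC3 identically, to capture nonspecific changes. Express each channel relative to same-plate vehicle, divide the LC3 line's value by the control line's, and subtract the result from one. Green gives autolysosome formation, and red gives degradation. Plot both against dose, since the best dose for formation may not increase degradation.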